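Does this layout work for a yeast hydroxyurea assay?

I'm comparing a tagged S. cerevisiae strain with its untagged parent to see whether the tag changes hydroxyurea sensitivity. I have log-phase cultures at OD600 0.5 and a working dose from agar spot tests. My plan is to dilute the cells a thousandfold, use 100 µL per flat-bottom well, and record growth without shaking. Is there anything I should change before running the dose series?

Best answer: Raise your final starting OD600 to about 0.01, so that the cells grow into a continuous layer. At your planned 0.0005, they will settle far apart and build individual microcolonies. The light path catches different amounts of growth in each well, so replicates can disagree more than cell counts would predict.

Also increase the volume to 200 µL, because shallower wells tend to develop mounds. Dilute your culture 25-fold to a cuvette OD600 of 0.02, add 100 µL to 100 µL of double-strength drug, and pipette gently three to six times. Use ten twofold dilutions, with final concentrations beginning at twice your agar dose. Read every 15–30 minutes, unshaken.

The best density may differ on your instrument. Try a few beforehand, in four or more wells apiece, and keep the lowest with superimposed curves and smooth lawns. After a day, distinct dots mean you need more cells, while hollow centers call for gentler, more thorough mixing.

For the IC50 fit, take every OD when the untreated parent leaves exponential growth, and normalize each strain to its own drug-free wells.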